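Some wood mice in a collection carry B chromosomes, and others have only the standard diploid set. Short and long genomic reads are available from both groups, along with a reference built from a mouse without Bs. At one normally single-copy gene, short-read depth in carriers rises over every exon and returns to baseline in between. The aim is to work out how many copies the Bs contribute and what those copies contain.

Depth accumulates only from reads that align. Suppose a carrier has n extra copies of a segment, whose reads align at a fraction f of the normal rate. After dividing each sample's depth by its genome-wide mean, the carrier-to-noncarrier ratio is approximately R = (2 + nf)/2.

In conserved exons, f is near one, so n is about 2R − 2, provided noncarrier coverage is sound.

In introns, R = 1 implies only that nf is zero. Either n is zero, as in a retrocopy, or f is near zero, as in a complete copy with highly divergent introns. Depth cannot say which.

To distinguish them, raise f by mapping long reads with a genomic aligner. Conserved exons anchor these reads, so a complete copy shows carrier excess throughout, with variants concentrated in introns.

A retrocopy's long reads instead need intron-sized gaps, which that aligner may reject. Therefore, separately realign candidates, including clipped and unmapped reads, with a splice-aware tool and look for directly joined exons. Without either signature, only exon amplification follows.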